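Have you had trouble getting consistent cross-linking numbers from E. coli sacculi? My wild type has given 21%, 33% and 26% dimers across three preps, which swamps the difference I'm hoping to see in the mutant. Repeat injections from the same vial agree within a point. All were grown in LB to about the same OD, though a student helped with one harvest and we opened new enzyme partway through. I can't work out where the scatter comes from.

My best bet is uneven digestion, especially with the enzyme change. Your repeat injections largely clear the instrument, and incomplete muramidase digestion leaves cross-linked material in the pellet or in larger fragments. Check whether the three values track the enzyme lot or the harvest.

Next I'd suspect residual SDS, which inhibits the enzyme, so wash until a methylene blue test is negative. The other candidate is harvest delay, because autolysins keep working in a waiting pellet. Chill quickly and drip the resuspended cells straight into boiling SDS, about 4% final. Keep the inoculum dilution and growth time fixed too, since cross-linking rises toward stationary phase.

The quickest test is to split one batch of sacculi and digest duplicates with each enzyme lot, using roughly 100 µg/mL mutanolysin or cellosyl overnight at 37 °C. Sample, add a second dose and incubate again. A difference between lots, or more product after redosing, implicates digestion. If everything agrees, look to washing and harvest. Also check the old traces for split peaks from incomplete borohydride reduction, which can distort integration.

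For the real comparison, process wild type and mutant side by side with one enzyme lot, on at least three separate days. Comparing within each day can reveal the difference even if some scatter remains.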